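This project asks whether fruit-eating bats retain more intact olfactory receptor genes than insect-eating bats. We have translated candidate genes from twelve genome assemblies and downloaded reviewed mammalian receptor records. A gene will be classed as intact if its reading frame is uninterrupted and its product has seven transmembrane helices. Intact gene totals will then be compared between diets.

A predictor that repeatedly misses one helix in related receptors would imitate gene loss, however good its general benchmark score. We will therefore score several algorithms on well-characterized receptors from each large subfamily, using our own pipeline. Counts will come from a topology hidden Markov model constrained by weighted residue votes, with predictors weighted by per-protein accuracy (0 to 1) and experimental homolog evidence by about 20. We will inspect counts other than seven before excluding genes. Because tool performance is inconsistent between laboratories, our local check will determine which predictors we trust.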